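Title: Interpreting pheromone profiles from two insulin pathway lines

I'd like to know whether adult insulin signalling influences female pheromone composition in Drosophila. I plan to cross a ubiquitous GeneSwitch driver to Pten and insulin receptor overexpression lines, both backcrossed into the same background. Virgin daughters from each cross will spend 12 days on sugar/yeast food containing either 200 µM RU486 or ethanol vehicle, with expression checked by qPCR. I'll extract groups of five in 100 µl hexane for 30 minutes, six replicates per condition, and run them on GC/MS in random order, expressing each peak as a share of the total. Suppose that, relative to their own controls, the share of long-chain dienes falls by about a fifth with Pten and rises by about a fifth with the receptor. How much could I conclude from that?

Let's draw the two comparisons side by side. Pten lowers insulin signalling, the receptor raises it, and each is compared with genetically identical females on vehicle. The other thing that changes within each pair is RU486, which can affect feeding and physiology by itself. Could that give us this result? With the same driver, dose and background, we would expect a drug effect to push both crosses the same way. We would need it to lower the dienes by a fifth in one and raise them by a fifth in the other, which is implausible. A driver-only cross on RU486 would tell us how symmetrical the two effects really are, but the reversal already supports the main inference. Leaky expression without the drug would mostly shrink the contrasts.

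Next, we are measuring shares. The diene share could rise because dienes increase or because other hydrocarbons decrease. That would matter if we claimed a change in the amount produced, but our question is about composition, which is just what shares measure. Differences in overall extraction yield or fly size largely divide out.

Finally, we have changed signalling throughout the body, so the effect could pass through the ovaries, fat body or other hormones before reaching the oenocytes that make the hydrocarbons. Those routes are quite plausible, but each would still be a way for insulin signalling to influence the blend. Since induction begins in adults, we have also largely excluded developmental effects.

So we can conclude that adult insulin signalling influences female cuticular pheromone composition, with increased signalling raising the share of long-chain dienes and reduced signalling lowering it, by about a fifth each under these conditions. We would need an internal standard to claim changes in absolute amounts, tissue-specific drivers to locate the effect, and behavioural tests to say whether males respond to it.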